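How can a permanent, harmless gene edit fade from a dish? When the editor is delivered with polyethylenimine, edited cells probably receive the heaviest dose of that toxic reagent, and the others overtake them. No cell has to reverse its edit. Unequal growth is enough to change a bulk measurement. Take that idea to a bacterium.

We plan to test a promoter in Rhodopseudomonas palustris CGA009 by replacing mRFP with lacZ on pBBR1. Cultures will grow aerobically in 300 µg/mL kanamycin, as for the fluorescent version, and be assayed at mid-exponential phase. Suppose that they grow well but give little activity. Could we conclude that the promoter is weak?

Here the plasmid bearers are the ones held back, and cells without it can overtake them, probably because kanamycin kills too slowly. We would blame the promoter for a shortage of templates. And since our competitors ought to be dead, we can fix this through selection.

So no, we couldn't. Kanamycin maintains the mRFP plasmid in this strain, but swap in lacZ and you get under one copy per chromosome. Rebuild for gentamicin at 300 µg/mL, which holds about eight. Check that it stops wild type quickly and for good, and measure marker copies per chromosome by qPCR in the lacZ construct itself. Only then judge the promoter.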